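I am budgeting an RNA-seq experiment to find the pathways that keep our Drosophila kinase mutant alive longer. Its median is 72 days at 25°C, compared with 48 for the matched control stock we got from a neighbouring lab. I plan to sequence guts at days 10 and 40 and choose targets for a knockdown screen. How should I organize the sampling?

Establish that the lifespan gap belongs to the kinase before collecting any guts. A 48-day control is suspicious, while 72 days is ordinary for healthy flies. Nora virus commonly inhabits the gut without obvious symptoms, and an infected control may make a mutant seem 30–60% longer-lived. Your target list could then reflect infection, however many replicates you sequence.

Test both stocks by RT-qPCR at three weeks or older, with a positive control and a host reference gene. If either carries virus, put embryos from both through three minutes of 3% bleach and two one-minute distilled water rinses. Do this even if both are positive, since genotypes may suffer unequally. Let bacteria return from fresh food or cultured commensals, never from untested feces or used vials. Allow two generations or more, retest, and handle the clean lines apart.

Next, repeat survival in three independent cohorts, freezing guts as you go and checking day-40 flies for reinfection. Nora's cost is not firmly established, so this repeat is what decides. If the gap persists, confirm it by rescue and sequence those samples.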